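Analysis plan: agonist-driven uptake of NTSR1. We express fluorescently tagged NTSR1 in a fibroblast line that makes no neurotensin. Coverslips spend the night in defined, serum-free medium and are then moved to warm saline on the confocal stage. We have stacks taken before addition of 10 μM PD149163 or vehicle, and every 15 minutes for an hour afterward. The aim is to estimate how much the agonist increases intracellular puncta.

The first stack will serve as the baseline, with no antagonist pretreatment. In acute brain slices, cutting probably releases endogenous peptide that internalizes NTSR1 ahead of imaging, which is why slices are recovered in 1 μM SR48692 until they reach the microscope. Our cells make no neurotensin and their medium supplies none, so that cause is absent. We will count vesicle-sized puncta, subtract each cell's starting count, and average the changes within each coverslip. Agonist and vehicle will then be compared over time, with independent cultures as the replicates.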